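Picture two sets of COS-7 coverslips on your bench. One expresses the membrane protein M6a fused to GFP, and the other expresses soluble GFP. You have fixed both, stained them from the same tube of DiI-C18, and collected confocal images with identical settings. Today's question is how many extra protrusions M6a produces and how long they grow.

Identical staining sounds fair, but DiI can fill M6a's thin tubules poorly. You then lose counts and length mainly in that group, and your effect shrinks. The evidence is qualitative, so compare both channels in your own cells.

Trace M6a's GFP instead, and replace soluble GFP with a GFP-tagged surface membrane protein that makes no tubules. Alternatively, pair red-tagged constructs with NBD-C6-sphingomyelin, which reaches the tips better.

Remember that fixation can itself shorten or remove protrusions. Compare tag-channel counts and lengths before and after fixing both groups, and measure live if either drops.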